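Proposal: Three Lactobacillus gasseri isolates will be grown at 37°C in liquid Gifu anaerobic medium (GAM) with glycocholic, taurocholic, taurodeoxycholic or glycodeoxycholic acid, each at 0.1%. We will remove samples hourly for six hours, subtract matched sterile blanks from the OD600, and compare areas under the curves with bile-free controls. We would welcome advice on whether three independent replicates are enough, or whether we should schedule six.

Review: Before counting replicates, ask whether every condition can be measured right to the end. An area under a curve needs valid late points as well as early ones. When a medium loses its fluidity during incubation, the later samples become unrepresentative or unobtainable, and repetition simply repeats the fault.

That risk falls on your glycodeoxycholic acid (GDCA) tubes. Their areas could be too large or too small, and six replicates might lend false confidence to either. Subtracting blanks cannot repair a bad sample, while dropping the late points would leave you comparing different time spans.

At 0.1%, GDCA can gradually solidify GAM, although this has been reported only once and remains unexplained. Please specify 0.05%, at which a six-hour series is feasible. The other three salts can remain at 0.1%, including taurodeoxycholic acid, even though it has the same core as GDCA. If you mean to compare their toxicity directly, add all four at about 1 mM. Schedule one full-length pilot in your own medium batch, with and without cells, checking hourly that each tube pours and pipettes. Lower and retest any concentration that fails, then choose the replicate number from the scatter among independent cultures that stayed liquid.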